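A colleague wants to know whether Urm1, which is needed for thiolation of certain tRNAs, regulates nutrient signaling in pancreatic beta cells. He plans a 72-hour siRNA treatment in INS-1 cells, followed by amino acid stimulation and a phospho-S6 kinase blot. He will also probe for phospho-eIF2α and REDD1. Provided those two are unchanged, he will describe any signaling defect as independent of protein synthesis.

Using these two markers to vouch for translation is convenient, but they can miss a severe defect. Both look normal in U2OS cells after three days of glutaminyl-tRNA synthetase depletion, when synthesis is down by roughly 70%. Whether Urm1 loss does anything comparable in beta cells is something he should check.

At 72 hours, he should pulse knockdown and non-targeting cultures with [³⁵S]methionine/cysteine for two hours, with full nutrients and serum. Wells pretreated for 30 minutes with 100 µM cycloheximide supply the background. He should normalize acid-precipitable counts to protein, subtract that background, and compare the cultures.

A deficit would not automatically explain the signaling. One practical control is cycloheximide adjusted to similar inhibition for the whole 72 hours, with daily changes of drug and medium and confirmation with lactimidomycin. He needs total S6 kinase on the blot too, because prolonged cycloheximide lowers the total and raises the phosphorylated fraction.

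I would approve the plan with labeling added, and require the inhibitor arm only if incorporation falls.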